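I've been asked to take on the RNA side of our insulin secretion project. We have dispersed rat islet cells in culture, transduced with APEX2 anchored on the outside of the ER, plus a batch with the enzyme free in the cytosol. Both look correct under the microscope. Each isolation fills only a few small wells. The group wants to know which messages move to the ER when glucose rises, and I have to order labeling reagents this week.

Most people would reach for 0.5 mM biotin-phenol, then add more if the pulldown came up thin. The first move sacrifices RNA, because that dose was worked out for proteins. The second sacrifices location, because at 5 mM biotin-phenol captures considerably more off-target RNA. That would blur the very shift I'm looking for.

So I'm ordering enough biotin-aniline to work at 5 mM. It improves recovery without obviously spreading the label, perhaps because its radicals are quenched sooner, and by itself it has little effect on viability.

Both batches will get half an hour in it at 37°C and then 1 mM peroxide for 10 seconds. I'll have the 10 mM ascorbate, 10 mM azide and 5 mM Trolox ready for three quick rinses, and go straight on to extraction, DNase and streptavidin beads.

I am extrapolating from HEK293T to islets, so the first isolation goes to testing 0.5 against 5 mM by RT-qPCR. If I recover a larger share of the input Ins1 mRNA, and its recovery ratio over nuclear Neat1 holds, I'll commit.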